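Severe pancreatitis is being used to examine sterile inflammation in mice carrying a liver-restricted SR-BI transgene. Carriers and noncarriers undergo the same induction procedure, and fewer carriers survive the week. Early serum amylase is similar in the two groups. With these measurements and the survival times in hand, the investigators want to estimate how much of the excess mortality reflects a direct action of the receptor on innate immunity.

Such a survival gap can arise by two routes. The receptor may alter inflammation directly, or the liver may divert HDL cholesterol, leaving the adrenals almost without lipid and short of corticosterone under stress. The second route requires no adrenal transgene expression. One genotype comparison combines both routes, so separating them requires varying steroid supply independently.

Give each genotype either glucocorticoid plus mineralocorticoid or vehicle. Let T and W be transgenic and wild-type survival, with s denoting steroids and v denoting vehicle. The gap narrows by

(Wv − Tv) − (Ws − Ts) = (Ts − Tv) + (Wv − Ws).

The first term on the right is rescue, and the second is harm to controls. Either narrows the gap, so all four arms are necessary, and only Ts − Tv measures transgenic rescue.

Because steroids also suppress inflammation, an adrenal interpretation further requires depleted cortical Oil Red O staining and lower corticosterone than in equally challenged controls. The evidence is sparse and concerns sepsis, so measure both and pilot dosing in pancreatitis.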